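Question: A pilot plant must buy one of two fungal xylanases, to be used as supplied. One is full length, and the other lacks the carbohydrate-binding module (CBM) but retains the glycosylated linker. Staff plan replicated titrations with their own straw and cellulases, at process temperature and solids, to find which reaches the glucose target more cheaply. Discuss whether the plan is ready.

Model answer: One candidate is a partial truncation, and residual pieces can suppress what a molecule could otherwise do. A leftover glycosylated linker can make a xylanase less effective on biomass than its bare catalytic domain. Findings are mixed, so anyone attributing a performance gap to the CBM should check both truncations.

That error, however, requires a claim about why the enzymes differ. The plant is only choosing between two fixed products. Any linker penalty is a real part of one product's running cost, and the titration rightly includes it.

The plan is ready. Interpolate each product's dose at the glucose target, multiply by its unit price, and buy the cheaper option.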